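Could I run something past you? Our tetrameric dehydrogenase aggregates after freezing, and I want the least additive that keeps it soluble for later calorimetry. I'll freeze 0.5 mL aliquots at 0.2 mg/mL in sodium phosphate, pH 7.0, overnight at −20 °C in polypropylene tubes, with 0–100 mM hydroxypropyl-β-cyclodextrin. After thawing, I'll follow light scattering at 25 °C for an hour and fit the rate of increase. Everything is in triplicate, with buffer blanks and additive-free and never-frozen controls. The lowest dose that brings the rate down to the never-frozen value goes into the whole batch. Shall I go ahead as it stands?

Your freezing conditions should provide a real challenge. Sodium phosphate can fall by two or three pH units as its dibasic salt crystallizes, which could well be what damages the tetramer. That is the stress you want protection against, though, so it doesn't invalidate the screen, provided the batch is frozen in the same aliquots.

The additive is substantial at the top of your range: 100 mM is about 140 mg/mL, some 700 times the protein by mass. Your blanks can account for its scattering, and the usual dialysis and buffer matching before calorimetry should deal with carryover. Seeking the lowest dose already works in your favor there.

What troubles me is when the aggregation happens. The protein spends many hours crowded into a small, acidified liquid fraction, perhaps at tens of times its starting concentration, against a large ice surface. You start watching only after it has returned to 0.2 mg/mL and neutral pH, when collisions are far less frequent and the stress has gone. Much of the aggregation may therefore be over before your first reading. A badly damaged sample could give a high but flat trace, or even a falling one as particles settle, and its slope would pass as matching the never-frozen control. Triplicates would reproduce that mistake. Even a rising trace in the additive-free tubes wouldn't show that a flat one means protection, since cyclodextrin might stop further growth after thawing without preventing the earlier loss.

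I would keep the freezing series but change the deciding measurement before going ahead. After the hour at 25 °C, spin each sample hard and measure protein in the supernatant. Choose the lowest dose at which both soluble recovery and the blank-subtracted scattering level before spinning match the never-frozen control. The slope might happen to select the same dose, but I think the risk of a false pass is too high to stake your batch on it.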